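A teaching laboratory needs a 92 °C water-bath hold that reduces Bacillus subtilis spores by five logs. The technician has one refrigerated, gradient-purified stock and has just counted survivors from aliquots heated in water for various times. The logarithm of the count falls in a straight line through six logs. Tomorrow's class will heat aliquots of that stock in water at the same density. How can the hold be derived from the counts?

Start with how the counts arise. If each living spore has a constant chance of dying per unit time, k, then dN/dt = −kN. Integration gives

log10(N/N0) = −kt/2.303 = −t/D.

Thus D, the time for a tenfold kill, equals −1/slope, and a reduction of L logs takes t = L × D.

Now suppose the hold is calculated from one suspension and applied to another. Substitution gives

logs achieved = L × D(measured)/D(challenge).

That ratio can fall below one when purified spores supply the curve and lightly washed spores form the challenge. Lightly washed spores, especially from plates, survive wet heat longer even when they share a harvest with the purified ones. Such a challenge would need its own curve.

Here the class will heat the very stock that was measured, at the same density, in the same liquid and at the same temperature. The ratio can be taken as one, and the ordinary calculation applies without any comparison of crude and purified fractions.

1. Convert the colony counts to survivors per milliliter, divide by the unheated count and plot log10(N/N0) against time at 92 °C.

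2. Fit the line and calculate D = −1/slope.

3. Calculate t = 5D. This is justified because the observed line stays straight beyond five logs. Had it bent, the time would have been read directly from the curve.

4. Add the time the slowest tube in a full rack takes to reach temperature, along with a margin for variation.

5. Confirm the hold with this stock at the coldest position. Use enough spores to see the target: a plated volume that originally held 10^7 spores would give about 100 colonies after exactly five logs of killing.

Record how the stock was grown and cleaned alongside the resulting hold, and measure again if a future stock is cleaned differently.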